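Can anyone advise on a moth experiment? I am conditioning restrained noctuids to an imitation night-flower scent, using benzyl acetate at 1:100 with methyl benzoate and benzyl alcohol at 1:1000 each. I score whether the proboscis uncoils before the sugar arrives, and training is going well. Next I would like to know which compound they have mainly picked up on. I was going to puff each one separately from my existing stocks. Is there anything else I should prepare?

Yes, make a 1:10,000 dilution of all three, so that you reach tenfold below your weakest training concentration. Your current stocks may be strong enough to make a moth uncoil even to something she hardly learnt. You could get three similar scores from very different memories, even using 1:1000 throughout.

This advice comes from limited honeybee work, so try a small batch first. Go more dilute if everything still performs like the full scent, and back off partway if nothing works. Also check that fresh moths can learn and distinguish each compound at your lowest level, or you may just be measuring detection.

Then train at least 30 moths and test every compound unrewarded at 1:10,000, 1:1000 and 1:100, in that order, shuffling compounds within levels. Slip a briefly rewarded full-scent trial between tests, and report any moths dropped for ignoring it. Use Cochran's Q, then McNemar tests against the full scent at 0.05/9, and show the proportions.

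Look for the compound that holds up at the faintest level. Swapping which one dominates during training will tell you whether its advantage comes from concentration.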